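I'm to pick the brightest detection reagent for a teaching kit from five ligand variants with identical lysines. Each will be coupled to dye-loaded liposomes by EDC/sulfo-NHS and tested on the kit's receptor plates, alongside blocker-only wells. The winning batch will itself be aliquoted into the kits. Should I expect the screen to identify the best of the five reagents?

Stickiness masquerading as binding is the obvious worry, but the blocker-only wells will expose that.

What gives me pause is ranking different molecules after fastening them to something bulky. An attachment can hinder one more than another, so the order need not hold for the free molecules. Here, substitutions can silence a good binder without touching its lysines, probably by lowering coupling yield or turning its binding face inward. To compare the proteins themselves, I would need one defined attachment site.

But that error requires a conclusion about the proteins, and I'm choosing among finished conjugates. The material tested is the material supplied. A fine protein that couples badly really does make a poor reagent.

I expect the screen to answer the question, though I can't predict the winner. I'll couple as planned, choose the strongest receptor-specific signal, and record it as the best conjugate.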